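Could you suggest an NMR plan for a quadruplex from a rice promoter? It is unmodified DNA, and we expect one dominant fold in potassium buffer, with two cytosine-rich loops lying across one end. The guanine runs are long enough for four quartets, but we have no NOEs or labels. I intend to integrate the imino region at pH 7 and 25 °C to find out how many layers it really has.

Most people would integrate that neutral spectrum and stop. However, in one bromoguanine-substituted DNA, a cytosine-capped quartet gives no imino signal near neutrality, so four layers read as three. That isn't established for unmodified DNA, but your loops call for a comparison.

Lower the folded sample stepwise to pH 4 without reannealing. If nothing changes, keep your neutral count. If new aromatic peaks appear, suspect refolding and don't transfer the acidic count. If the same fold, in the same proportion, gains iminos, confirm by NOEs that they belong to a quartet, then divide its fullest Hoogsteen imino area by four times its one-proton area.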